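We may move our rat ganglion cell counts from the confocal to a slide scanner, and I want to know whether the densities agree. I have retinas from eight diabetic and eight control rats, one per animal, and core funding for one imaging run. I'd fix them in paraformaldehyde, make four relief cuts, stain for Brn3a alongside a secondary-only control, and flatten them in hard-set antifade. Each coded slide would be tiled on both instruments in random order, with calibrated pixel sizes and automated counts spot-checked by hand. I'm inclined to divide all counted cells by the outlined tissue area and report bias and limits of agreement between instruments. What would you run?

Imaging the same slides on both instruments removes most of what usually troubles retinal counts. Fixation shrinkage, relief cuts and flattening under hard-set mountant can all alter absolute density, but both instruments see the same altered tissue. Ganglion cell density also falls steeply from centre to periphery, which would matter if you sampled a few fields. Tiling the whole retina and dividing total cells by outlined area avoids that problem, and calibrated pixels put the areas on the same scale.

Diabetes may weaken Brn3a expression, so a lower count need not mean cell death. Your question is about agreement, though, and dim nuclei make a useful test of the scanner. Bleaching could penalise whichever instrument goes second, but antifade should keep it small, and random order stops it from consistently favouring either one. The secondary-only control covers nonspecific secondary binding and autofluorescence.

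The likeliest source of disagreement is optical. If your scanner is widefield, it may lose nuclei where the mount undulates or merge neighbours in the crowded central retina. Brn3a gives well-defined nuclei lying mostly in one layer, so I expect any undercount to be modest, although that depends on how well the scanner holds focus. Such a shortfall is exactly what you are trying to measure, and your hand checks should help distinguish poor images from poor segmentation.

Sixteen pairs will estimate average bias reasonably well, while leaving the limits of agreement fairly uncertain. That is enough to expose a large discrepancy, though a borderline result would be harder to call. Having both diabetic and control retinas also gives you a chance to see whether the differences change with density or disease.

I would run it as you describe, with one density per retina from each instrument, and report the bias and limits of agreement. If those limits are small beside the diabetic loss you need to detect, move to the scanner.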